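A selection experiment is meant to reveal which DNA sequences a protein binds. With human zinc-finger proteins, a preparation can have a glowing tag and the right band on a blot, yet reveal nothing. Protein made in wheat germ extract succeeds more often, for unknown reasons, but those checks won't pick the winners.

Now consider heart valve lining cells made from stem cells. They can stain correctly when the recipe ends, then drift into another cell type, probably pushed by the very growth factors used to make them. The mechanisms differ, but both inspections ask less than the real job does.

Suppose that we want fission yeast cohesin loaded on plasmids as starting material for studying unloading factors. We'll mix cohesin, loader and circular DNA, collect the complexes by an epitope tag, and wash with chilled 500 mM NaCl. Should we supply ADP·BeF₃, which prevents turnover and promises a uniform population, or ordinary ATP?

Our inspection, DNA on a bead, also comes before the job is necessarily done. It corresponds to the band or the stain, while the job is entry into the main ring. With hydrolysis blocked, DNA waits in a channel between the loader and Smc3. We would overestimate our loaded material and spend months studying release from the wrong compartment.

So choose ATP, and verify the product. With the valve cells you can simply look later, but this intermediate persists in cold salt. Cutting the plasmid won't expose it either, because both states encircle DNA. What separates them is prolonged warmth. Give the washed beads 60 minutes at 32°C in 500–750 mM NaCl, without nucleotide. The intermediate lets go, while cohesin loaded through hydrolysis largely holds on. Linearize a sample of the survivors to confirm topological binding, and use the rest for unloading.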